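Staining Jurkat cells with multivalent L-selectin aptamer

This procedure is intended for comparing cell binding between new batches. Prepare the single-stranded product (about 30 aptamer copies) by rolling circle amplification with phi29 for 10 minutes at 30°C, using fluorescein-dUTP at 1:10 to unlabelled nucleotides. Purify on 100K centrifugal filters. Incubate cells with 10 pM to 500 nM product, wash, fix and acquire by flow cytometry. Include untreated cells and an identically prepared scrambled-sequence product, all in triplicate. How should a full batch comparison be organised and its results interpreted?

Your cytometer reports fluorescein associated with each cell, whatever holds it there. Long, labelled DNA could stick to other surface components or enter dead cells, giving signal without any L-selectin binding. However, the scrambled product shares its length, charge and label, so in that case the two curves would rise together. To mislead you, the sticking would have to be strong and specific to the aptamer sequence, which is unlikely. Expect modest background, mainly at the highest concentrations, which the scrambled control will measure.

Signal also depends on dye per strand, so a brighter batch could look like a better binder. With the same reaction time and nucleotide ratio, differences should be modest, and checking length on a gel and fluorescence per unit DNA will reveal them.

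Run every new batch beside a retained reference batch, with its matched scrambled product and untreated cells, using one Jurkat harvest and fixed instrument settings. Keep cell number, volume, time, temperature and a calcium- and magnesium-containing buffer constant, and define concentration the same way throughout. Gate on intact single cells, subtract the scrambled median fluorescence at each concentration, and fit the resulting curves.

You should see saturable binding well above scrambled. Compare each batch's half-maximal concentration and brightness-corrected plateau with the reference, treating the former as apparent avidity. Agreement within the reference's own run-to-run spread indicates equivalent batches, a rightward shift indicates weaker binding, and a changed plateau alone points first to labelling or length. The procedure is suitable for this comparison.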